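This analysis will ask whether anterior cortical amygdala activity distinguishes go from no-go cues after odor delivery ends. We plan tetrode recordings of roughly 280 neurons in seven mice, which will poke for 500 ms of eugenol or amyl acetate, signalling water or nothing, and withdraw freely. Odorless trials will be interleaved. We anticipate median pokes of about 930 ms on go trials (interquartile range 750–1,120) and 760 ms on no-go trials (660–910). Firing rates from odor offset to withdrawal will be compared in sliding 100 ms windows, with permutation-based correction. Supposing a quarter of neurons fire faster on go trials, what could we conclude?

If I imagine this result proving wrong despite clean statistics, my first suspect is the unequal time in the port. The median post-odor period is about 430 ms on go trials and 260 ms on no-go trials. That would inflate spike counts, but I am comparing rates in matched 100 ms windows, so staying longer adds nothing by itself. The lower quartiles still leave 250 and 160 ms after offset, giving me plenty of trials of both types in the early windows. Only the late windows depend on a thin set of slow no-go trials.

A subtler version is that, at any given moment, no-go mice are closer to leaving. Permuting labels cannot separate that from the cue. However, a neuron that ramps up before withdrawal would then fire faster on no-go trials, the opposite of the supposed result. I would need roughly 70 neurons to be suppressed before withdrawal, or otherwise to track holding still, strongly enough for a 170 ms shift to create the difference. Some may do so, but it seems an unlikely explanation for most. The poke durations overlap substantially, so I can compare duration-matched trials, and the odorless trials show what poking and leaving do without a cue.

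I also wonder whether odor lingers after the valve closes. Clearance and the last sniff could plausibly carry a sensory response for roughly 100 to 200 ms. That limits any claim about memory, although it does not undo discrimination after delivery ends.

I would conclude that anterior cortical amygdala activity continues to distinguish go from no-go trials after odor delivery, with about a quarter of neurons favoring go, and I would expect most of that difference to survive duration matching. With one odor assigned to each outcome, I could not say whether it represents odor identity, expected water or the planned response, or whether the behavior requires it.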